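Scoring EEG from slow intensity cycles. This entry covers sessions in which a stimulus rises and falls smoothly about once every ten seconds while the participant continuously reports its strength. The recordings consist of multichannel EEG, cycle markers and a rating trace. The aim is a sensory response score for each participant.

1. Also record identical stimuli without rating, because the task itself can create harmonic peaks. Keep the high-pass cutoff at or below 0.02 Hz to preserve slow activity.
2. Remove brief evoked responses identically in all conditions, since their repetition mimics an oscillation. Smooth trial s0 with a 0.5-second moving mean to make s1. Pass s1 through a 2-second median filter and a Gaussian (1-second full width at half maximum) to make s2. Retain s0 − s1 + s2.
3. Fourier transform whole cycles at predefined electrodes and average log power across trials. Subtract the mean of the two adjacent unpadded bins from the stimulus bin to correct for background.
4. **Report this fundamental alone.** The customary harmonic sum may largely reflect rating. Add only harmonics that persist without rating, estimated from those runs. The fundamental appears little affected, but evidence is sparse, so compare conditions there too.
5. Require group scores above zero and phase coherence above a random-phase null. Otherwise report no reliable response, which is a plausible outcome for sound.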